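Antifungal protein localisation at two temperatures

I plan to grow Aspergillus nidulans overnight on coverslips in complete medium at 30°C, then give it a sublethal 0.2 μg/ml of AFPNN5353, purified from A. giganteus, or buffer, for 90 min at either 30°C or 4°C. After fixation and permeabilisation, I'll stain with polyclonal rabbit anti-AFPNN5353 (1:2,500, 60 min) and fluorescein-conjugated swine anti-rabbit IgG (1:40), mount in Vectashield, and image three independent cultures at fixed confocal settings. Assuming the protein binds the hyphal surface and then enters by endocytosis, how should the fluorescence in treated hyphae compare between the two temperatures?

Let's separate the two steps. Binding to the hyphal surface needs no metabolic energy, so it can happen in the cold. Endocytosis needs actin turnover and membrane traffic, which nearly stop at 4°C. Since we permeabilise after fixation, the antibodies can report protein in either place.

Could we mistake the mould's own signal for uptake? Fixed hyphae can autofluoresce, and rabbit serum or a concentrated secondary can bind fungal components. To mislead us, that background would have to rival the specific signal and appear only in treated hyphae. Our buffer samples get the same antibodies and settings at both temperatures, so they measure it directly, and a sublethal 90 min exposure is unlikely to create much more.

Could protein leak in through damaged membranes instead? We would need widespread damage to erase the contrast, which is unlikely at this dose, although an occasional injured compartment may stain brightly.

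So at 30°C we expect fluorescence inside the hyphae above the buffer background, possibly punctate, with some remaining at the surface. At 4°C we expect mainly a peripheral outline, perhaps fainter, with the interior near background. We should chill the coverslips and medium before adding protein, and compare optical sections through the middle of the hyphae, since location tells us more than total brightness.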